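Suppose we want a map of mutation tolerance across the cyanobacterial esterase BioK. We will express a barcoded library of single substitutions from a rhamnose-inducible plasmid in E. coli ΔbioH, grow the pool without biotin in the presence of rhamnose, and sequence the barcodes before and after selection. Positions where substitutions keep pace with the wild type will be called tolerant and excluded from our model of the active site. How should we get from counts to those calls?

A barcode's enrichment reflects whether its cell has enough total activity to grow, and total activity is the amount of enzyme multiplied by the activity of each molecule. Once biotin supply meets demand, further activity adds no growth. A large amount of a poor enzyme can therefore score like the wild type.

This happens with BioV, another esterase that replaces BioH. Its catalytic Ser-to-Ala mutant retains weak activity and rescues ΔbioH when induced, but fails uninduced, whereas the wild type rescues either way. Low demand for biotin is a plausible reason that a trace of activity will do. Whether or not that is right, BioK might behave similarly, and varying the amount of enzyme lets us check.

1. Include barcoded wild type and empty vector, and test whether wild-type BioK complements on glycerol without rhamnose.
2. Wash the pool and split it among biotin-free glycerol medium with rhamnose, the same medium without rhamnose, and a biotin-supplemented viability control. Add avidin to the selective cultures to bind stray biotin.
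3. For each variant in each culture, calculate s = log2(variant reads after / variant reads before) − log2(wild-type reads after / wild-type reads before). Zero means wild-type growth, and the empty vector marks failure.
4. If the wild type complements uninduced, take tolerance from the uninduced scores. This choice matters most, since deeper sequencing cannot recover a defect that has no effect on growth. If the wild type needs rhamnose, the lowest dose that supports it may help to separate the variants.
5. Flag variants that score near zero with rhamnose and near empty vector without it. At a serine, that pattern is compatible with a lost nucleophile, so follow it up with a dilution series of purified mutant and wild type.

We will therefore sequence both selections and keep every position with inducer-dependent rescue among our active-site candidates.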